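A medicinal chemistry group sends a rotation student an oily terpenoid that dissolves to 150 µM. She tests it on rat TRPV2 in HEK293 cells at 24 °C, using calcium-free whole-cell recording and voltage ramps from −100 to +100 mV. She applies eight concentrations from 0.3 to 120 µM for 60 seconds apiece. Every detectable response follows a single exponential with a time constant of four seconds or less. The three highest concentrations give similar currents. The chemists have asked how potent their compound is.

**1. What would a snap judgment get wrong about these recordings?**

It would label the amplitudes as unfinished responses and send her back to repeat the work with heat. Weak, poorly soluble agonists of rat TRPV2 can indeed act so slowly at room temperature that even sensitized channels fail to reach steady state in minutes. In that situation, the remedy is a single ramp to about 60 °C without agonist, followed by a concentration series at 42 °C. However, the channel's identity and the compound's oiliness do not establish that the response is slow. Only the time course can show that.

**2. Which observation decides the matter here?**

The time constant decides it. An exponential response completes a fraction 1 − exp(−t/τ) of its change by time t, so it is more than 99% complete after five time constants. With τ at most four seconds, that takes no more than twenty seconds. Her applications last three times as long, and their final amplitudes therefore represent steady state. She can keep her room-temperature protocol.

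**3. How should she obtain and report the potency?**

She should first retain only cells with stable seals and access resistance. Next, she should average the last few sweeps at each concentration and subtract the agonist-free baseline, handling −100 and +100 mV separately. Routine vehicle and untransfected controls at 24 °C will show whether solvent or background currents contribute.

She should then fit each cell to I = Imax/[1 + (EC50/c)^h], in which c is concentration, Imax is the maximal response and h is the Hill coefficient. Her three similar top responses define the maximum, and she should check that other points fall on both sides of the midpoint. Finally, she should send the chemists the EC50 at each voltage, its variation between cells, and the recording temperature.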